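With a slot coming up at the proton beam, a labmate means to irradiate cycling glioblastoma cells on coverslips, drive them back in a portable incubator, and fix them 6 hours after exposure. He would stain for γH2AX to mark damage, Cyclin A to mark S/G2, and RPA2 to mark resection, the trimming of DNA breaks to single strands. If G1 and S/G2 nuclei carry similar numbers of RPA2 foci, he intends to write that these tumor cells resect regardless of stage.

The stains suit the question, but one late fixation cannot support that conclusion. In U2OS and RPE-1 cells transfected with mRNA for the ribosomal DNA nuclease I-PpoI, resection is mostly restricted to S/G2 for 2 hours, then starts turning up in G1 by about 4. Whether irradiated glioblastoma cells follow any such schedule is uncertain. If they do, the clearest difference would pass during the drive home.

He should fix coverslips from one exposure at 0, 1, 2, 4 and 6 hours, with unirradiated coverslips giving each stage's background. He should then count RPA2 foci at γH2AX sites per damaged cell, separating Cyclin A-positive from negative nuclei. The key sample is the earliest in which both groups are damaged and either exceeds its RPA2 background. Depleting the resection factor CtIP will test whether the foci, including late ones in G1, reflect resection.

A gap that persists would justify 6 hours in future. A gap that narrows means using the early sample and reporting late G1 signal separately. He should pack fixative and start the series at the facility.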